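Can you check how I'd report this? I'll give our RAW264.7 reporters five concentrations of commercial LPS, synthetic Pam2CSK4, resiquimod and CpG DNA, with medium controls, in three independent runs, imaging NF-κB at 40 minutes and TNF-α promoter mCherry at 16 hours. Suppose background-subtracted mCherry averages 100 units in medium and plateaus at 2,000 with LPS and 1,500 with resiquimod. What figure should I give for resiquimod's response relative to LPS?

Subtracting imaging background still leaves the promoter's resting activity, so the 100 units in medium should come off both plateaus. That gives an induced signal of 1,900 for LPS and 1,400 for resiquimod. Dividing the raw values would give 75%, which is close, but it counts baseline as response.

Could stray LPS in the resiquimod be supplying some of that signal? It would take enough endotoxin to drive a large share of a full TLR4 response. Resiquimod is a synthetic small molecule used at high dilution, so there's no likely source, and it activates these cells strongly through TLR7 anyway. A contaminant would also rise with dose and tend to keep pushing the curve upward, whereas yours levels off below LPS. I'd take the response as resiquimod's own.

Calculate the ratio within each run so you can give the spread across the three. On these averages, 1,400 divided by 1,900 means that resiquimod's maximal TNF-α reporter response at 16 hours is about 74% of the LPS maximum.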